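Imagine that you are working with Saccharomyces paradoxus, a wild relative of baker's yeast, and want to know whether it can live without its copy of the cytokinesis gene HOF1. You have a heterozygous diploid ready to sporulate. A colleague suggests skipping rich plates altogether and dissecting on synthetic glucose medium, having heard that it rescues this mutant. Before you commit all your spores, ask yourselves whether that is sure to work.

Most of us would first reach for YPD and turn the incubator down to 25 °C. That feels like the kindest treatment, but it can give a false answer. In the W303 background of Saccharomyces cerevisiae, hof1Δ spores can all die under exactly those conditions, while most grow on synthetic glucose medium at the same temperature. Someone using YPD alone could declare a dispensable gene essential.

So is your colleague's suggestion sure to work? No. We do not know why synthetic medium helps in W303, and we cannot assume the advantage even in another background of that species. In your yeast, losing the mutants on YPD is a risk, and rescue on synthetic medium is something to test.

Here is how you test it. Prepare YPD plates, and prepare synthetic plates with 2% glucose and whatever supplements your strain needs. Take a single sporulation, so that both sets of spores have the same history, and dissect about ten tetrads directly onto each medium. That split is the step that matters most, and the extra plate costs far less than a wrong claim of essentiality.

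Put both sets at 25 °C. Do not warm them to save time, since the W303 mutant spores fail at 30 °C even on synthetic medium, and yours might too. Give them up to a week. Then genotype the survivors, including the tiniest. Ten tetrads contain twenty mutant spores, so ask how many of those grew on each medium, and how their colonies compare in number and size with their wild-type sisters.

Now you can choose. If synthetic medium gives better recovery, recover the mutants on it and keep them on it. If YPD is as good or better, stay with YPD. If both fail, try a lower temperature first, and then move to a covering plasmid or a conditional allele.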